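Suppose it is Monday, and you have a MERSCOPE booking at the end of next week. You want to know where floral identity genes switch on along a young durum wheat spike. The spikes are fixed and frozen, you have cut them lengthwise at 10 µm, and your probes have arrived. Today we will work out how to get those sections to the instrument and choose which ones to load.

A quick look on the morning of the run would tell you that every slide had failed, and you might throw away perfectly good material. You would see the spike sitting in the gel and remember that animal protocols call for transparency. But wheat can remain visible after five days of clearing and still decode well, probably because protease and detergent leave its walls behind. So let the clock end digestion, and let fluorescence choose the slides.

Start by mounting spares, since adhesion and RNA quality vary. Before you hybridize, take a 10× picture in the DAPI channel and write down the illumination settings. That glow is autofluorescence, and it will compete with your transcripts. Photobleach in 70% ethanol for three to eight hours, then repeat the picture with the same settings. If it stays bright, go toward the longer end.

Now hybridize and embed. Give the slides one day at 47 °C in clearing buffer with proteinase K. Then move them into buffer without enzyme at 37 °C, where they can wait one to four days. You will still see tissue, and that is no reason to digest again.

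On the day itself, look at the autofluorescence a third time. If it is high, bleach for another three hours. Stain with DAPI and PolyT, and check the staining under the microscope. Is digestion finished, has the background dropped, and do the nuclei stand out? Then load.

There is no established numerical cutoff, and these timings rest on limited experience, so save your pictures and compare them with your decoded results. With a couple of hundred genes, think of roughly a hundred transcripts per cell and blanks well below one percent, depending on the panel. Check agreement with bulk RNA-seq and the locations of known markers too. For thicker, woody or heavily pigmented material, run a pilot first.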